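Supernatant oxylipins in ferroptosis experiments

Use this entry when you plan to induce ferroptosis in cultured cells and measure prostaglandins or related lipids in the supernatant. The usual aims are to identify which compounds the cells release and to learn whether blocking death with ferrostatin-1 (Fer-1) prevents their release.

1. Give healthy cells Fer-1 alone at your working dose and duration. In Pfa1 fibroblasts, 1 µM for 72 hours lowers basal prostaglandins, so matching vehicle cannot prove ferroptosis dependence. Other conditions need checking.
2. Count cells, since fewer cells could explain a drop.
3. Incubate and assay cell-free medium. Live cells deplete many of its oxylipins, so dead cultures may simply leave more behind.
4. Wherever Fer-1 lowers a measurable baseline, assess rescue against Fer-1 alone. Report net release only above both medium and live-cell supernatant.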